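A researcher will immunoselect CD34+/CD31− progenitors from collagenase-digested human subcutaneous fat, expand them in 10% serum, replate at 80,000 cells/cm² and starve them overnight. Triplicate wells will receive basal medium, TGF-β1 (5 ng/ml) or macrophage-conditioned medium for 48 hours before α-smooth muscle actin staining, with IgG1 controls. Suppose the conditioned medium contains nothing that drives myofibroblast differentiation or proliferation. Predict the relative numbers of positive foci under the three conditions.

Adipose CD34+/CD31− progenitors respond to TGF-β1 by making α-smooth muscle actin, and 5 ng/ml for 48 hours is an adequate stimulus. Expansion in serum on plastic will already have activated some cells, so basal wells should contain some positive foci. This background would obscure induction only if most cells were already strongly positive, which is unlikely after ordinary short-term expansion.

At 80,000 cells/cm², the cultures will be essentially confluent. Crowding can blunt differentiation, and neighbouring positive patches could merge, making counts understate a strong response. Reversing the ranking would require nearly continuous staining, which would be obvious and could be measured as positive area. Both effects are more likely to narrow the difference than erase it.

Conditioned medium could also change counts through cell survival or inhibitory cytokines such as TNF-α. Without a differentiation or proliferation stimulus, however, a substantial increase would require rescuing considerable cell loss, and dense stromal cultures generally tolerate a few days without serum. Any inhibition would only lower an already modest background.

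The expected result is therefore clearly more positive foci with TGF-β1, and similarly low numbers with basal and macrophage-conditioned medium. The IgG1 controls should show essentially none.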